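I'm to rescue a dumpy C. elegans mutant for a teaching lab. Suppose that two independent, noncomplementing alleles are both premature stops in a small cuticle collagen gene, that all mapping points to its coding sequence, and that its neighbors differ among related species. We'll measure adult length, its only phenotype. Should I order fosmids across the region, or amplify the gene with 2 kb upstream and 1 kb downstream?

Having the wrong gene would be the obvious worry, but the two alleles dispose of it.

I would be choosing ends for a piece of DNA without knowing all its regulatory elements. That goes badly when expression depends on faraway sequence, which mapping can miss. With exp-1, a short fragment restores defecation, but social behavior returns with overlapping fosmids of about 70 kb, probably because of distant enhancers or relief from silencing.

What would point me that way is a causal variant outside the gene, rescue of only some phenotypes or, more weakly, a conserved neighbor. I have none of these. Mine is an ordinary coding mutant, and short genomic fragments rescue most such worms. I'll amplify the compact fragment, verify its sequence, inject it with a fluorescent marker, and measure three independent lines against marker-only animals.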